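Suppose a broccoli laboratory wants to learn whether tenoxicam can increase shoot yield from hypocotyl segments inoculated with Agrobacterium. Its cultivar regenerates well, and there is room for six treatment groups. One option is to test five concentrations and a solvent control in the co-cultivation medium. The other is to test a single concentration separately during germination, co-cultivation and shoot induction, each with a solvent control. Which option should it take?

A final shoot count reflects three successive things: the condition of the donor seedling, the explant's passage through inoculation, and its growth afterwards. An additive could act on any of them. Varying concentration during co-cultivation leaves the donor untouched, so even five negative results cannot exclude an effect there.

That gap matters in L68 Chinese cabbage inoculated with GV3101 without selection. Tenoxicam at 50 µM yields about 40% more shoots when given at germination, and none extra at either later stage. Whether broccoli shares this response needs checking, and only the second design checks it.

Use 50 µM as the starting dose, giving the germination group 4–5 days of exposure and none afterwards. Hold auxin constant at a level tuned on inoculated segments. After 25–30 days of induction, calculate for each stage:

Gain = (shoots per treated explant ÷ shoots per solvent explant) − 1.

Useful yield also depends on how many shoots are separate transformation events, so track source explants and repeat the calculation for independent transgenic shoots. Take the second option, and keep tenoxicam at whichever stage raises that count.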